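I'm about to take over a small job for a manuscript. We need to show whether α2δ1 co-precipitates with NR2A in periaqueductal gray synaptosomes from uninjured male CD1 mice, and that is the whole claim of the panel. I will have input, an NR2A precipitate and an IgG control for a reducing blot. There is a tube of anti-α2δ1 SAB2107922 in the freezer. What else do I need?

A band will appear if NR2A carries α2δ1 onto the beads and my antibody then detects it on the membrane. SAB2107922 falls short at that second stage with NR1 and NR2B precipitates, so I would need the N-terminal antibody to claim that the association is selective.

My panel concerns only NR2A, and this antibody detects the NR2A-bound pool adequately in this very tissue. I have what I need. I will use the freezer tube, run the three lanes, and report co-precipitation if the band near 150 kDa is above the IgG control.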